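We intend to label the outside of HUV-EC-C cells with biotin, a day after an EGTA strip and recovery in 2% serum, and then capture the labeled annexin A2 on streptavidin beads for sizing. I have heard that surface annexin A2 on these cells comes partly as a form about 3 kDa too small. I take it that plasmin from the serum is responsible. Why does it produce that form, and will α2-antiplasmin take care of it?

The short form is real, but one enzyme does not account for it. Biotin tags whatever has accumulated outside the cell, so your beads will collect the products of a whole day's exposure to proteases.

Work back from how those products behave. If a single plasmin-like activity made them, α2-antiplasmin should clear them. On recovering cells it only weakens the 33 kDa band, as does chymostatin, whereas the two together leave almost everything at 36 kDa. Two activities are making fragments of nearly identical size.

Their identities are less secure. Plasmin is the likely candidate for the one that plasmin inhibitors block, although inhibitor sensitivity falls short of identifying an enzyme. The chymostatin-sensitive one may arrive with the serum, or it may be the cells' own.

You can protect the protein without settling that. Because the pair increases release and one fragment in the medium, wash well before labeling, and size the captured protein against lysate with a C-terminal antibody. Put both 30 µM chymostatin and 0.66 µM α2-antiplasmin in the 2% serum for the full 24 hours of recovery.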